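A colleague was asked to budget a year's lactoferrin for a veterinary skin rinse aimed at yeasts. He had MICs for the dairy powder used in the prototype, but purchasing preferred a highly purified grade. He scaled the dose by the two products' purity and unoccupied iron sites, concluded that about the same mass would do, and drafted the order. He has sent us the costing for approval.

Hold the order. If the powder is fragment-rich and the replacement intact, the required mass could be around 16 times higher, even after iron removal. Fragments probably supply potency that this calculation misses, although the evidence covers few products.

Check both on normal and overloaded gels, then measure MICs for each as supplied, depleted and iron-loaded. Judge source between depleted samples and iron within each product. Activity that persists through dialysis but vanishes with iron would not validate his scaling. Rebuild the budget from the replacement's measured MIC.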